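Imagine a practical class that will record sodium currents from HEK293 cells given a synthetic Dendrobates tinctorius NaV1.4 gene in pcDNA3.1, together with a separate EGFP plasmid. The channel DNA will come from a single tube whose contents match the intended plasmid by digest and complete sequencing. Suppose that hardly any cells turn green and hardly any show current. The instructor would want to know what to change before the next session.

Question 1. When would the gene's design be the thing to change?

Answer. Redesign is warranted when a construct rearranges in E. coli even in a strain for unstable DNA at 30 °C. Poison frog NaV1.4 genes in pcDNA3.1 recombine despite routine codon optimization, whereas maximally divergent versions encoding the same protein are stable and functional.

Question 2. Does that explain this class's difficulty?

Answer. It does not, because the very DNA going into the cells is fully verified. The separate marker also expresses poorly, which points toward delivery or cell health. Another synthesis would address neither.

Question 3. What should the instructor do?

Answer. The instructor should troubleshoot transfection in the ordinary way. That means starting with healthy, low-passage cells at the recommended density, checking DNA concentration and purity, and using fresh reagent. EGFP alone can be used to tune the ratio of reagent to DNA. Once fluorescence is good, the class should transfect the same channel preparation and compare green cells with mock-transfected cells, expecting small currents from this frog channel.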